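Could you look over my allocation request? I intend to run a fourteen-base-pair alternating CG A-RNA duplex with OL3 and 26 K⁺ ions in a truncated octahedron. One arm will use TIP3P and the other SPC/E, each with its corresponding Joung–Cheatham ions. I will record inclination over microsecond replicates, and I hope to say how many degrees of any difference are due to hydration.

Request four arms. Your two would overstate hydration's role, since the potassium parameters produce much of SPC/E's extra inclination in this duplex.

Add TIP3P with SPC/E ions and SPC/E with TIP3P ions, retaining the same box size and 26 cations everywhere. For each ion set, subtract the TIP3P-water inclination from the SPC/E-water inclination. The mean of those two differences is the average water effect, and the rest of your original gap is the average ion effect. Quote that water figure as your answer, and credit both causes if the two differences disagree beyond replicate noise.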